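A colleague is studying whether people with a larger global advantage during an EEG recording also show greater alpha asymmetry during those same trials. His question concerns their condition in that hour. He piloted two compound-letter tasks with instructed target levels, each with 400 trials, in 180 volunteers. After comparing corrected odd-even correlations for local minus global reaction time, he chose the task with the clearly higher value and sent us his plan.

Agreement between two halves of a session reflects both lasting differences among people and temporary states that span the sitting. This causes trouble when a score must represent someone weeks later. Directed letter tasks can look excellent internally and still retest around 0.3-0.4, falling behind matching tasks that seemed noisier.

Here, however, bias and EEG come from the same trials, and the claim concerns that hour. A state that shifts someone's bias throughout the recording is part of what he wants to measure. Stability across days does not enter the question, so his selection rule is appropriate. He also has enough trials and volunteers for a useful comparison.

He should proceed with the chosen task, reporting reliability as 2h/(1+h), where h is the odd-even correlation, with an interval from resampling participants. He should inspect accuracy in each level-by-congruence cell, since values below 0.6 can expose people answering the wrong level. Then he can correlate bias with asymmetry as planned. No return visit is needed.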